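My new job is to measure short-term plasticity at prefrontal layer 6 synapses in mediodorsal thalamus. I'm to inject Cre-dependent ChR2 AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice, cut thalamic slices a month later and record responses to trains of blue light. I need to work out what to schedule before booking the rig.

Anatomy comes first, since a silent slice could mean that I never labeled the pathway. Reports from different labs conflict: prefrontal Ntsr1-Cre can give mostly layer 6 corticothalamic neurons, or layer 5a neurons projecting to accumbens with layer 6 empty.

I'll look up our founder, inject three mice with a Cre-dependent reporter, and immunostain it with calbindin, Ctip2 and FoxP2. I'll count somata by layer and image accumbens alongside thalamus, repeating injections below roughly 100 cells. If layer 6 and thalamus dominate, I'll start patching. Otherwise, I'll order FoxP2-Cre and give it the same test.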